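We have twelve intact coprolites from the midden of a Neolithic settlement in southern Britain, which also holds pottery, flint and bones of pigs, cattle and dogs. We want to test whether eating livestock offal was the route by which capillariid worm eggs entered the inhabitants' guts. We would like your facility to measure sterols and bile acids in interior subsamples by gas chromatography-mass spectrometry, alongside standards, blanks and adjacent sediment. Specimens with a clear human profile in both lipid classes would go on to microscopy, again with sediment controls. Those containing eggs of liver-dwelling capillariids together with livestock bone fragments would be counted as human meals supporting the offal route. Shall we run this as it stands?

For a specimen to count, I need its contents to be original, its eggs to indicate eaten liver, and its producer to be human.

Interior sampling, blanks and sediment controls address contamination from the midden. The egg logic is reasonable too. Eggs of liver-dwelling capillariids stay trapped in the host's liver, so their presence in faeces points to ingestion and passage. Livestock bone would support, though not prove, the source of that liver.

That leaves whether a human lipid profile means a human producer. Cattle should separate out by their plant-derived stanols, and pigs by hyodeoxycholic acid. Dogs are normally excluded because they make little coprostanol. But dogs lived here, and a dog eating human faeces can pass human coprostanol into the interior of its own stool, where sediment controls cannot expose it. Would bile acids catch that? I can't rely on them, since dogs and humans both excrete deoxycholic and lithocholic acids, and the same meal would supply human bile acids as well. Both lipid classes could agree and still mislead.

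Does the microscopy rescue this? I think it makes matters worse. Dogs swallow much more bone than people do, and bone-rich droppings preserve especially well. A dog scavenging offal, bones and human waste could meet every criterion without any inhabitant having eaten liver. With twelve specimens, one or two such errors could carry the whole conclusion.

So I would not run it as it stands. I would keep the lipid screen and microscopy, but reserve interior material for host DNA or host digestive proteins, and count a specimen as a human meal only if that evidence independently supports a human producer. Those with a substantial dog signal, or no recoverable host signal, should stay out of the count.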